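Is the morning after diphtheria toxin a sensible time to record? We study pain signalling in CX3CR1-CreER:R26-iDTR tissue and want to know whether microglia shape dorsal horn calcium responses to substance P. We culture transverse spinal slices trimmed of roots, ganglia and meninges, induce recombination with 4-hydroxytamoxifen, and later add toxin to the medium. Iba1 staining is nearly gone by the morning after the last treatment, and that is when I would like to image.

Best answer: Your calcium signals come from the cells in the slice, so a toxin effect has to begin with something in that dish. In a living mouse of this genotype, the toxin also removes dorsal root ganglion macrophages, even three weeks after tamoxifen. Those cells can promote pain, which is why behavioural tests are best held until day 3, when their numbers have returned and spinal microglia are still mostly absent.

Your ganglia were cut away before any toxin was added, so loss of their macrophages cannot account for a difference between slices. Image the next morning as planned, since your staining shows good depletion then.

Include slices lacking iDTR that receive both compounds, and match the groups for time in culture. Apply the same substance P concentration throughout, check neuronal viability at the end, and stain the imaged slices for Iba1. Analyse the recordings blind, treating the donor animal as the unit of replication. Your conclusion will concern dorsal horn responses in culture, and a claim about pain behaviour would need its own experiment.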